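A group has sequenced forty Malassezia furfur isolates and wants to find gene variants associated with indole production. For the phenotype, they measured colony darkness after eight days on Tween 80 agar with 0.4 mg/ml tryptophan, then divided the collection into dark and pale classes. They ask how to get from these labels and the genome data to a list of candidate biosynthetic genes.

Darkness arises from biosynthetic capacity, growth and each strain's response to available carbon, inorganic sulfur and nitrogen. Because that response varies, a shared medium does not cancel out. The pale class can therefore contain capable producers limited by this agar, and associated variants could merely reflect nutrition.

It follows that the labels must be rebuilt first. Rescreen on peptone-free mDixon with tryptophan-free controls, then retest pale isolates on sulfate-containing glucose, salts and lipid medium. Test associations counting as low only those that grow comparably, stay pale on both and are confirmed by LC-MS. The mislabelling rate is unknown, so count the changes.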